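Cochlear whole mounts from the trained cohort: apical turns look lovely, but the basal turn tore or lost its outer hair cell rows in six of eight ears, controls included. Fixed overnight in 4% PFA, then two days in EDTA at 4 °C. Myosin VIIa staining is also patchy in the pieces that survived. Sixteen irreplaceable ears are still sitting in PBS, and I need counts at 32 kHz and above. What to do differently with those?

My best bet is incomplete decalcification. The base has the densest bone, and two days in cold EDTA can leave it hard enough to tear the epithelium as you trim. Damage in controls also points to preparation.

For the remaining ears, I'd do the following:

- Store them at 4 °C in PBS with 0.02% azide, and test the changes on spare, age-matched ears first.
- Remove the stapes, open both windows and rock in several millilitres of 10% EDTA, pH 7.4, at room temperature for two to three days, changing daily. Continue until the basal bone dents without any grittiness.
- Separate the turns with fine scissors and divide the base and hook into two or three short pieces. Cut away the lateral wall, since pulling it strips outer hair cells. Leave some spiral ligament if necessary, and hold only the modiolar side.
- Lift off the tectorial and Reissner's membranes where they come easily. Block for an hour in 5% serum with 1% Triton, then incubate free-floating in myosin VIIa antibody, around 1:200, overnight at room temperature. Add phalloidin and DAPI with the secondary. If staining stays patchy, freeze and thaw once in 30% sucrose before blocking.

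If fully softened ears still tear, handling is the likely culprit. The other possibility is real basal loss, particularly in C57BL/6 mice older than about three months, which would affect controls too. Restain your surviving pieces with phalloidin and DAPI to tell. Real loss leaves supporting cell scars in a continuous surface, dissection leaves ragged gaps, and poor staining leaves bundles and nuclei without myosin signal.

Process the valuable ears two at a time, balanced across groups. Image every piece, even torn ones, because locating 32 kHz requires the full cochlear length. The Eaton-Peabody Measure Line plugin for ImageJ does the mapping.

If practice bases keep tearing, clear and image the cochleae intact, or cut serial sections and accept coarser counts.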